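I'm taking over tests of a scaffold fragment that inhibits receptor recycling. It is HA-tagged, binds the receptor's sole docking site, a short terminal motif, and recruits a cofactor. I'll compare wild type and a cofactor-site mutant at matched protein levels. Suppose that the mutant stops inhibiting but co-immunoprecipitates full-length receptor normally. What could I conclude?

Poor mutant expression is the obvious worry, but the levels will be matched.

I also recall that a lipid anchor can keep a badly assembling lamin at the nuclear rim. Such concealment takes a second attachment. Alix Bro1-V I212D has one, and clings to Gag's p6 region after losing nucleocapsid, which makes its full-length pull-down misleading. My receptor offers just one site, so losing that contact would lose the band.

I can read this control in the ordinary way. I'd conclude that the mutant retains its receptor contact and that inhibition depends on the mutated residue. With the expected loss of cofactor binding on the same blot, I'd report support for a cofactor requirement.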